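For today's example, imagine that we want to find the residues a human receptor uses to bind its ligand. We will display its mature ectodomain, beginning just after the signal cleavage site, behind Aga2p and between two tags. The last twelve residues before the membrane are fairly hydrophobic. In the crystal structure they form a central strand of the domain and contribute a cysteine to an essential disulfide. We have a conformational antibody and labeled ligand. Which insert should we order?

Some of you will be eyeing those last twelve residues, and there is a setting in which that instinct is right. When human CD19 is fused after Aga2p with its signal peptide and hydrophobic membrane-proximal stretch still attached, both tags fall steeply and conformational binding almost disappears. In all likelihood, folding is harmed too. When another receptor has such segments outside its fold, we compare constructs with and without them.

Now look at where our residues sit. They make a central strand, and they supply half of an essential disulfide. They are part of the domain, and hydrophobic residues are just what we expect in a protein's core. Deleting them would take apart the structure we want to study. Our insert also begins after the cleavage site, so the signal peptide is already absent. Neither end offers anything to remove.

We therefore follow the ordinary procedure. First, we clone the complete mature ectodomain between the tags. Second, we set up three independent inductions, leaving them overnight in SG-CAA at 20 °C. Third, we stain for 30 minutes at 4 °C and measure both tags and the conformational antibody. With an HA tag, 10 nM anti-HA and 67 nM of the other staining reagents are workable starting amounts. We also confirm that the labeled ligand binds.

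Fourth, we ask whether the antibody really senses the fold. We keep samples for 10 minutes on ice or at 45, 55, 65 or 75 °C, cool them, and look for reduced binding after heat.

Should we get good tags with little binding, we would consider limited stability, mutagenize this same insert, sort for binding relative to display, and check hits for monomer by size exclusion. Otherwise we go directly to substitutions and look for those that lose ligand binding while retaining antibody binding.

So order the full mature ectodomain, with all twelve residues in place.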